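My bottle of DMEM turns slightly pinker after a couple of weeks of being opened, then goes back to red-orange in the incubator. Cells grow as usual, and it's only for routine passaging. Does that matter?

No, that's fine for routine passaging. Each time you open the bottle, some CO2 escapes from the bicarbonate buffer, so the pH rises and the phenol red turns pinker. The incubator's CO2 reverses this, which is exactly what you're seeing.

Keep the cap tight, store it cold and dark, and warm only what you need. I'd replace it only if it turns cloudy, goes yellow in the bottle or stays purple after equilibrating in the incubator.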